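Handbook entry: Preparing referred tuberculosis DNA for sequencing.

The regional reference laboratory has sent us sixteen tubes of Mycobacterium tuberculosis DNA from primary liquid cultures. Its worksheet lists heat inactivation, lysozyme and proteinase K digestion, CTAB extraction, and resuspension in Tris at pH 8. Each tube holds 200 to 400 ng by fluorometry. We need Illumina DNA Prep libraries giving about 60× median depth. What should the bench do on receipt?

Proceed with the standard library protocol. Extraction chemistry needs its own compatibility pilot when DNA comes from a diagnostic lysis reagent. GenoLyse extracts can sequence well after ethanol precipitation and bead clean-up despite the alkali, whereas Xpert buffer extracts can fail despite high yields. These tubes were prepared with CTAB, the conventional route, and met neither reagent.

1. Confirm identities and concentrations, because labelling errors and evaporation can occur in transit.
2. Take an input within the kit's recommended range, such as 100 ng. The DNA is already purified, so it needs no further precipitation.
3. Run Illumina DNA Prep as written, with a blank to reveal contamination.
4. Measure library concentration and fragment size, since both are needed for even pooling.
5. Allocate about three million 150-base reads per sample. At a planning rate of roughly 22× median depth per million reads, this should meet the target.
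6. Review mapping and depth as usual, because primary cultures can contain foreign DNA that uses up reads.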